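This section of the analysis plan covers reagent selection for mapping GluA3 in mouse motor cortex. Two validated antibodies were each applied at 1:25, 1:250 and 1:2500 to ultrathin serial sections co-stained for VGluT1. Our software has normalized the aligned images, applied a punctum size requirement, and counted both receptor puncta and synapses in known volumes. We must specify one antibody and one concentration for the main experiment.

The antibody will be selected primarily on synaptic fraction, defined as detected synapses per GluA3 punctum. Its concentration will be selected to maintain density, defined as detected synapses per µm³, unless a weaker stain markedly improves fraction. Similar fractions will not count as evidence of equivalent staining. Under this processing, hundredfold dilution tends to thin all puncta alike, leaving fraction approximately level while reducing density by half or considerably more. Because this expectation rests on little replication, both measures will be reported at every concentration, and small differences in fraction will be disregarded.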